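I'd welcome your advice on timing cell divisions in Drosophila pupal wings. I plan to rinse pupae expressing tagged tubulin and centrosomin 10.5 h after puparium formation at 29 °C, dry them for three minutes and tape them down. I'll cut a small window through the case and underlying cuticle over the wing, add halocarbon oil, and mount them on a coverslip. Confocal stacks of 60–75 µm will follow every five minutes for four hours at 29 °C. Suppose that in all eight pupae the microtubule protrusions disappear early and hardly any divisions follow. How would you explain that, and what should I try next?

The same failure in all eight pupae points to a shared step, and bright fluorescence or a surviving animal would not show that the wing was healthy. Staging is one candidate, since wing cells pause in G2 before their pupal divisions. However, 10.5–14.5 h at 29 °C corresponds to roughly 13–18 h at 25 °C, which should overlap the resumption of mitosis. Wings that were merely young should also lose their protrusions late, rather than early.

Imaging stress is another possibility. About 49 deep stacks could suppress mitosis at high laser power, but five-minute intervals at modest power are usually tolerated, and damage should accumulate with exposure and be worst in the scanned field. Halocarbon oil is oxygen-permeable, and brief drying of an intact case is mild, so neither is a strong explanation.

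The cut is much more serious. The brown case is the old larval cuticle and can be removed harmlessly after head eversion. The underlying pupal cuticle is the animal's own covering, and at this age it is thin and still closely applied to the wing epithelium. Cutting through it over the wing will almost inevitably wound that tissue and release haemolymph. The wing is then an inflated sac whose two layers are linked by the protrusions, so wounding and pressure loss can disrupt those links and stall divisions. Oil may conceal the leak while the cells continue to fluoresce.

The likeliest explanation is therefore dissection injury, and these recordings should not be used to time normal divisions or to link them to protrusion loss. Next, confirm head eversion, remove only the case, and image through the intact transparent pupal cuticle with a little oil, rejecting pupae that leak or have collapsed wings. Compare these with unopened siblings fixed at matching ages and stained for phospho-histone H3, and check that imaged wings develop normally afterwards. Divisions should return. If they remain scarce only in scanned wings, reduce the laser dose, and if they are also scarce in unopened siblings, revisit staging and the tagged line.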